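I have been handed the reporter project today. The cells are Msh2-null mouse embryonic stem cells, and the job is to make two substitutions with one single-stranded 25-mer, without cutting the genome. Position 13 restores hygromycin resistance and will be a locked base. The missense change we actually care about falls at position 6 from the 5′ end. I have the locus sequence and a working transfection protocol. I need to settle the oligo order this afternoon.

Selection only vouches for position 13. My missense base sits in the stretch that an endonuclease apparently clips off after annealing, so a plain oligo would mostly give single edits. Protecting the tip would leave that internal cut possible. I need three phosphorothioates running from the mutation towards the centre, which means linkages 6–7, 7–8 and 8–9. I must leave no gap, since a cut there would still discard the mutation. Everything else stays phosphodiester. Position 6 is an extrapolation from position 5, so I will pilot a plain oligo alongside and sequence colonies from both.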